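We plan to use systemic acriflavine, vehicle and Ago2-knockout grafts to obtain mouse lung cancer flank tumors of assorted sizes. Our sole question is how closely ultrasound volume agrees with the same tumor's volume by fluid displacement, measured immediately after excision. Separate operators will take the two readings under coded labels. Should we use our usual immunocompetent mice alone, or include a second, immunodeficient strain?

Observer bias would be the standard objection, but separate, blinded operators take care of it. I also notice a whole-animal treatment beside a tumor-only deletion, an arrangement in which drug effects on host cells can make similar tumors biologically unlike. Acriflavine can halve leukocytes and work without T and B cells despite reassuring reporter, knockout, rescue and weight controls, while deletion triples leukocytes and depends on adaptive immunity. This is unexplained and inconsistent across labs, so you would check it before claiming a shared mechanism.

It may well happen in your mice, but you are making no such claim. Each tumor is compared with itself, and both methods measure the space it occupies, whatever made it that size. Use your usual mice and proceed with the paired measurements.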